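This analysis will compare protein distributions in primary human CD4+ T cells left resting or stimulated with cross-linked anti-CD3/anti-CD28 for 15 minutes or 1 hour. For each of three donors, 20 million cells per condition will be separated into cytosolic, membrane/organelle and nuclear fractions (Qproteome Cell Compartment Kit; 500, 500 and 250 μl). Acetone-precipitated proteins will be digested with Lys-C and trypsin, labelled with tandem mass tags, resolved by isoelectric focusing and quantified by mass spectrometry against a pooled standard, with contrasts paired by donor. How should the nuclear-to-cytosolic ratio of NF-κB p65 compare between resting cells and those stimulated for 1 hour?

Cross-linked CD3/CD28 drives IκBα degradation within minutes, releasing p65 to enter the nucleus. Newly made IκBα starts returning it by about an hour, but continued stimulation should keep nuclear levels above baseline.

My main concern would be the detergent extraction, since these cells have only a thin rim of cytoplasm. Carryover would inflate resting nuclear p65, while leakage would remove some imported protein. To erase the difference, though, mixing would have to be nearly complete or strongly dependent on stimulation. That is unlikely with sequential extraction, and DNA binding helps retain activated p65. Tubulin and lamin B in your own data will show the separation achieved.

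The later chemistry could also distort the ratio. Acetone recovery may differ between extraction buffers, but that bias, like the unequal fraction volumes and pooled reference, largely cancels within each donor's comparison. Co-isolated peptides will compress TMT differences without ordinarily reversing them, and isoelectric focusing reduces that interference.

You should see a higher nuclear-to-cytosolic p65 ratio at 1 hour than at rest, roughly 1.5- to 3-fold as measured. Most of the change should come from nuclear gain, with a modest cytosolic decline because much of the p65 stays outside the nucleus.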